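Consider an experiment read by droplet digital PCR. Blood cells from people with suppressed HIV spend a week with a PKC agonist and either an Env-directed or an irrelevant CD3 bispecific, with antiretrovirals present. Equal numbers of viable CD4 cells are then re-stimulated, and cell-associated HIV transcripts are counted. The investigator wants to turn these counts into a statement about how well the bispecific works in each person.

In a simple model, agonist-responsive cells contribute R transcripts, while cells that activate only at re-stimulation contribute H. Vehicle pretreatment therefore gives V = R + H.

Suppose agonist alone leaves a fraction s of the first contribution, giving A = sR + H. An inert control bispecific gives C = A. An active one removes a fraction k of the remaining responsive contribution, giving T = (1 − k)sR + H. Therefore:

1 − T/C = k × sR/(sR + H).

When sR is small relative to H, even perfect killing barely registers. T and C cannot separate small k from small s, however precise the counting. But A/V depends on s and not on k.

Hence every donor needs replicated vehicle and agonist-only arms too. Flag A/V drops exceeding replicate variation under a preset rule. Verify that C/A is near one and C is comfortably quantifiable, then report 100 × (1 − T/C) from medians, with a rank test. Show everyone, pooled and grouped, treating flagged nulls as inconclusive. The mechanism is unproven and the evidence sparse, so exclude nobody.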